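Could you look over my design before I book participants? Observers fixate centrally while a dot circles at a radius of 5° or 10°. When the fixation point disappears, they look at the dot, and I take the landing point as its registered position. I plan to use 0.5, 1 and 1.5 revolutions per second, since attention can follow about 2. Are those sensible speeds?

Slow the dot down. Saccades land inside the orbit long before attentional tracking fails, and your fastest outer condition could fall about 40% short.

First choose the lowest gain g (saccade amplitude divided by radius) you can accept. Cap linear speed at v = −100 ln[(g − 0.39)/0.56], about 20°/s for 0.85. Then divide by 2πR for each radius R, giving 0.64 rev/s at 5° and 0.32 at 10°. If rates must match, use 0.32.

Scaling by linear speed is provisional, so pilot around both ceilings, keeping the short saccades.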